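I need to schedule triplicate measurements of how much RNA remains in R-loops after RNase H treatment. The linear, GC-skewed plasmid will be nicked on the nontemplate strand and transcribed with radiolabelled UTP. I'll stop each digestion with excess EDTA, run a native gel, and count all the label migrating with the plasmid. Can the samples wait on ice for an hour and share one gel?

Continued digestion in the early tubes is the standard worry, but EDTA prevents it. Waiting could also matter if a displaced strand with a free end folds up and only slowly regains its partner. Beyond a nick, that often happens, probably through hairpins. RNase H then exposes a template gap, so S1 cuts more, giving a fragment ending at the nick and a downstream smear. That signal might well change over an hour.

But I am using no S1, and my label is in the RNA. A plasmid that has lost its RNA gives no counts, whether its gap stays open or closes. Flaps may form without altering my answer, so I'll hold the stopped triplicates on ice and run them together.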